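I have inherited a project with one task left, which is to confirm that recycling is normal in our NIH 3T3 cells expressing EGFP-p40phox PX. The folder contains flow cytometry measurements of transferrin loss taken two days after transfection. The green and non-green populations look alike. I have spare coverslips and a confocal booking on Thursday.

The cytometer tells me that transferrin left, but I need to know where it had been. PX occupies PI3P, so it can cut off supply to the central Rab11a compartment just as Vps34 inhibition does. That compartment could be gone while transferrin escapes at normal speed, apparently from early endosomes. Gating on weak EGFP would not exclude this.

For Thursday I need PX, the non-binding R57Q mutant and EGFP alone, with untransfected neighbours on each coverslip. I will load transferrin for 45 minutes and stain Rab11a and γ-tubulin. Full stacks matter because the cluster hides under the nucleus in roughly one normal cell in five.

I will draw a 90-degree sector facing the centrosome and extending half a nuclear diameter, then divide its background-corrected Rab11a by the cell total. I will score the subnuclear and peripheral zones likewise. Controls should have about half in the sector.

Finally, I will plot those fractions and the three-dimensional Manders overlap of transferrin with Rab11a against EGFP intensity. I can only vouch for an expression range that matches the controls, and there may be none.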